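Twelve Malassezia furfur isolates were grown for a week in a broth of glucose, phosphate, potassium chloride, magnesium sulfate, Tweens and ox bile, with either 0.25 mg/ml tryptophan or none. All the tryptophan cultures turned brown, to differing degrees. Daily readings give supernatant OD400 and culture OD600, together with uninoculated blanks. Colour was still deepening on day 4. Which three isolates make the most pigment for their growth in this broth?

Begin with how the colour arises. Secreted pigment is roughly the amount of cells multiplied by the output per cell, and that output depends on both strain and nutrients. On plain Tween 80 agar with up to 0.5 mg/ml tryptophan, the nutrient effect can conceal a capable strain, which would call for rescreening on another base.

This broth, however, supplies glucose as a separate carbon source and sulfate as inorganic sulfur, without peptone or ammonium. Every isolate pigments in it, so the existing readings can be used as they stand.

Within the instrument's linear range, absorbance is the sum of pigment and background. Subtracting the blank removes the background, and dividing by turbidity allows for the amount of cells. This gives the following expression.

Pigment index = (cell-free supernatant OD400 − blank OD400) / culture OD600.

Calculate it for day 4, before colour has saturated, and check that each value exceeds that of the matching tryptophan-free culture. Take the three highest. The index ranks secreted pigment, so any claim about a particular indole would need LC-MS.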